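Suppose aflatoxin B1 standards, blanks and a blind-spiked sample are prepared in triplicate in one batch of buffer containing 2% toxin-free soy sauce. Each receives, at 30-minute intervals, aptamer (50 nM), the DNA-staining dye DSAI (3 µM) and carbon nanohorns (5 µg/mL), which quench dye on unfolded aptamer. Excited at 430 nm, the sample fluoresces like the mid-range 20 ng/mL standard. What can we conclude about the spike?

The ingredient with the most opportunity to do something unintended is the soy sauce. Its brown pigments absorb at 430 nm and can fluoresce, and its organic components can occupy nanohorn surface. At 2% it also contributes roughly 50 to 60 mM salt, which could alter aptamer folding and weaken the dye's attraction to DNA. These effects may well shift the background and slope. To bias your result, however, they would have to differ between sample and standards, and every tube contains the same batch at the same dilution. They could also matter by flattening the response altogether, but a 20 ng/mL standard sitting mid-range in a graded series argues against that.

The other reagents have side activities too. Nanohorns can adsorb the flat aflatoxin molecule and absorb some light, DSAI can alter the aptamer's affinity, and tube walls can take up a little toxin. At 20 ng/mL, the toxin is about 64 nM, comparable to the aptamer, so such losses could shape the curve. With identical additions and timing, though, a sample and standard containing equal toxin suffer equal losses. Aflatoxin's own fluorescence adds little because it is excited near 365 nm, and it too would be matched.

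You can conclude that the spike gives about 20 ng/mL aflatoxin B1 in the buffer containing 2% soy sauce, on the same concentration basis as your standards and within the precision of the curve. No further matrix correction is needed. If the spike is to be expressed relative to undiluted sauce, the fiftyfold dilution makes that about 1 µg/mL.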